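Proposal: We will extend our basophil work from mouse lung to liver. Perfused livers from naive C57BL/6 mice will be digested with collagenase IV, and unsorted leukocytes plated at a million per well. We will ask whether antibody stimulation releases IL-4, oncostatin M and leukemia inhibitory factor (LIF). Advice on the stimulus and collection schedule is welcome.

Review: Carryover of blood basophils is the obvious objection, but perfusion limits that.

I would think harder about timing, because groups can separate and converge again while nobody is measuring. Insect feeds that heat themselves can differ sharply midway through rearing yet match at harvest. Likewise, LIF in stimulated lung digests can exceed controls at 3 hours but not at 24. If liver follows suit, a next-day sample would wrongly exclude it.

Separately, anti-CD200R3 (Ba13) can fail to induce any of these cytokines in lung, for unknown reasons, while anti-FcεRIα (MAR-1) induces all three unprimed. Even the lung findings vary among labs, so for liver both points are only suspicions.

Start with MAR-1 at 1 µg/mL for 3 hours. Pilot it beside Ba13 at the same dose, with separate 24-hour wells and matched isotypes, and adopt the condition that lifts the cytokines most clearly above background.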